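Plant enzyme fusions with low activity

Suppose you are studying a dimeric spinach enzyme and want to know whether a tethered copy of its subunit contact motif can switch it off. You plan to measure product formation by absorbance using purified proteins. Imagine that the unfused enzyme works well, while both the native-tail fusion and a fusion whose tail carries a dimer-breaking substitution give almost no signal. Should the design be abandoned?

Two inactive fusions do not show that adding any tail damages the enzyme, because a point-mutant tail can remain an inhibitor. This happens with full-length uncleavable caspase-9 on Apaf-1 apoptosomes. Although F404D wrecks the native dimer interface, a tail containing it abolishes activity. A scrambled tail preserves activity in the purified system. The effect is unproven for plant enzymes, but a scramble is the first thing to try.

Rearrange the native motif's residues without adding or removing any, and leave the linker and attachment point alone. Measure this fusion beside the unfused enzyme and the native-tail fusion, all at one concentration. Use the enzyme form, buffer and any activator from your real experiment.

If the scramble matches unfused enzyme while the native tail inhibits, the block depends on the tail's sequence and is not a general cost of fusion. If the scramble also inhibits, you still lack a valid control.

Keep the native-tail design for now, and build the scrambled fusion to replace the point mutant.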